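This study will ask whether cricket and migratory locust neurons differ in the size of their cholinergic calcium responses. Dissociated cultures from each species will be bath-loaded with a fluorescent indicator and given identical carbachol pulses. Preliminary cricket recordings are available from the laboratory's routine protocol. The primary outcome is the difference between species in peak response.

Analysis will proceed only after one indicator is validated in both species. Cultured locust neurons rapidly trap and eject several common AM dyes, so reusing the cricket protocol could create a false species difference. Cal-520 AM will be tried first, although its support in locusts comes from one preparation. Each species must show diffuse, stable loading and strong responses to the ionophore calcimycin (5 µM), given early and late in separate dishes. Recordings will end with calcimycin, and the outcome will be 100 × (peak ΔF/F − prestimulus ΔF/F)/(calcimycin peak ΔF/F).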